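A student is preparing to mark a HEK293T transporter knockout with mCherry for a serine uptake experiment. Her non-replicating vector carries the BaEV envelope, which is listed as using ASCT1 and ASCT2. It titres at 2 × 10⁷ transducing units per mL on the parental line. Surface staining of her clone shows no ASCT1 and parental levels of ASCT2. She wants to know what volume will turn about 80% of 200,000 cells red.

Start from how a cell becomes red. Successful entries occur roughly independently, so their number per cell follows a Poisson distribution. Its mean is r × MOI, where r is the target's efficiency relative to the line used for titration. The chance of no entry is exp(−r × MOI), which makes the positive fraction f = 1 − exp(−r × MOI).

The usual dose calculation assumes that r is 1. That fails when the target has lost the receptor responsible for most of the titre. With BaEV, cells left with only human ASCT1 can have r near one thousandth, and they need a measured pilot or a different envelope.

This clone, however, has normal surface ASCT2. It keeps the main entry route of the parental line, so the parental titre applies.

Setting r = 1 gives MOI = −ln(1 − 0.8), or about 1.6. For 200,000 cells, that is 320,000 transducing units, which is 16 µL of stock. She should add that volume, with her customary small margin, and read mCherry as usual.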